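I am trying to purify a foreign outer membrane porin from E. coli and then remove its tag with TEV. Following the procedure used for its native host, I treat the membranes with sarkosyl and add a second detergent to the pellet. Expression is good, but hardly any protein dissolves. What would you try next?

Try extracting total membranes directly before concluding that the protein is misfolded. Sarkosyl can render a porin made in E. coli insoluble, even when the native-host procedure is reliable. Test 5% Elugent and 1% SB3-14 on membranes with and without pretreatment, and blot equivalent amounts of all fractions, including the wash. This control matters because the effect is thinly documented and many porins escape it. If omitting sarkosyl restores recovery, purify that extract by chromatography. Confirm tag cleavage before choosing your detergent, as SB3-14 can inactivate TEV.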